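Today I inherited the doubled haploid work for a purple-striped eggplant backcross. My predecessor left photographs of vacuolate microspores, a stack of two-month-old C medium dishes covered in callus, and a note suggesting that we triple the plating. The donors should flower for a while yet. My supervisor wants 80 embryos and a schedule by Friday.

The photographs make bad staging unlikely, which leaves the medium as my first suspect. Tripling a yield of nothing will not fill the order. Some eggplant backcrosses that callus with 2,4-D and kinetin give embryos directly on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. That is known from only one family, so Friday's schedule will begin with a pilot of both media, using three dishes of 15 anthers apiece.

I'll chill buds for a day at 4 °C, sterilise them, and lay the anthers concave side down. They get eight days at 35 °C in the dark, then 25 °C with 16 hours of diffuse light and transfers to R medium every 15 days. I should look for globular structures in week one and cotyledons around a month, ignoring somatic filament callus.

My full plating will be 80 divided by normal embryos per anther. Regenerants will need flow cytometry and markers. Even if this works, I can't credit zeatin riboside alone, since several ingredients change together.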